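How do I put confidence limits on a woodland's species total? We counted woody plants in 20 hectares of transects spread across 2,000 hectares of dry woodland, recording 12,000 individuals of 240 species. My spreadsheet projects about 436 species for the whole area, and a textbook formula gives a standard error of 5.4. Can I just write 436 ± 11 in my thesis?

Best answer: Writing ±11 would greatly overstate your precision. Your numbers match a logseries with α ≈ 42.5, and 5.4 is √(0.69α). That points to Fisher's variance for a species count, which flattens out at α ln 2 and takes no account of your having surveyed only 1%. At that coverage, expect a true standard error three to five times as large.

Go back to s = 240, n = 12,000, a = 20 and A = 2,000. Solving s = α ln(1 + n/α) gives the α above, so ω = aα/n ≈ 0.0708 and S = α ln(1 + A/ω) ≈ 436. The unseen number is U = S − s ≈ 196. Now take x = a/(a + ω) and X = A/(A + ω):

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x) ≈ 389.

Your standard error is about 20, so write 436 ± 39. Test the logseries fit too, and say that the limits assume it holds across the woodland, which transects alone cannot establish.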